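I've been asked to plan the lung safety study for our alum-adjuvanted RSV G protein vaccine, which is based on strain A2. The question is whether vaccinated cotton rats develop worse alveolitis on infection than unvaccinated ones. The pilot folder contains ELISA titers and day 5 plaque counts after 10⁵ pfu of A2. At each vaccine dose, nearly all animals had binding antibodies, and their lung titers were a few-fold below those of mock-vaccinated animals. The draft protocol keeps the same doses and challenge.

What I need most are animals that have vaccine-induced antibodies and replicating lung virus together. Will this draft supply them?

It wouldn't with a potent vector such as Ad26 prefusion F. There, almost any animal that seroconverts has its lungs protected against the matched strain, and a tenfold larger inoculum tends only to add background alveolitis. I would then need a subgroup B challenge at the ordinary inoculum, combined with vaccine doses at the edge of seroconversion.

But our pilot animals have antibodies and still carry plenty of lung virus at every dose. The matched challenge already produces the animals I want. Changing the strain and diluting the vaccine would cost another pilot without solving any problem.

So I'll keep the planned doses, give 10⁵ pfu of A2, and collect lungs on day 5 for titers and histology. I'll include formalin-inactivated vaccine, mock vaccination and prior infection as controls. Once I've confirmed that the first causes significantly more alveolitis than the other two, I'll compare our seropositive, infected animals with all three. The draft can go ahead.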